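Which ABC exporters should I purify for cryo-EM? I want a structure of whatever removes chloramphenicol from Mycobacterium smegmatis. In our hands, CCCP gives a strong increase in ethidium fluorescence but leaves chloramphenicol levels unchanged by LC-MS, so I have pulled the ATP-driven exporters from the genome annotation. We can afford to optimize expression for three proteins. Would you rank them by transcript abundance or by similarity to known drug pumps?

**Best answer**

Reopen the list before ranking it, because you may have discarded the right protein. CCCP can raise ethidium yet leave another compound unchanged even when a pump from a proton-driven family limits its accumulation. The evidence is narrow and the frequency unknown, but your null cannot justify choosing ABC exporters.

Put MmpL and major facilitator proteins back in, favoring genes whose knockdown sensitizes cells to chloramphenicol. Then select by function.

1. Induce CRISPR interference for 18–24 hours, including a non-targeting guide.
2. Fix half of each culture for one hour in 4% paraformaldehyde, which stops pumping but preserves gross envelope defects. Check fixation with ethidium, using 2%: CCCP should act only on live cells, while a known wall defect should show in both.
3. Measure chloramphenicol, normalized to internal standard, starting medium and optical density. Divide depleted by undepleted values separately for live and fixed cells. An increase confined to live cells suggests efflux, whereas an increase in both suggests leakiness.
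4. Restore guide-resistant active or transport-inactive protein at similar levels, with any operon partner.

Purify candidates with a live-only increase that only active protein reverses. Direct transport will still need demonstrating.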